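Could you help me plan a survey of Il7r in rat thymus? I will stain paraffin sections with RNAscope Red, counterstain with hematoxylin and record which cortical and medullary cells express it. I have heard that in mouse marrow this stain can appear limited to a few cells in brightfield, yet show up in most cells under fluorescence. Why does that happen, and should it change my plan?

The cause is unsettled. Crowded cells and hematoxylin may conceal the dots, or fluorescence may simply be better at detecting small deposits. You would do the same thing in either case. The effect is known for Tgfb1 in decalcified, paraffin-embedded mouse marrow, which is a reason to check your densely packed thymus before trusting its apparent negatives.

Stain matched sections with dapB and a rat positive-control probe. Photograph each field in brightfield to identify the cells, then through a TRITC/Cy3 filter on a widefield microscope. The red product itself fluoresces, so no further staining is needed. Expose for the weak dots, and image dapB at identical settings, because some extra signal could be autofluorescence or nonspecific deposit. Distrust anything diffuse or also visible in green.

Accept expression only above that background, and report a cell as not detected only when it falls short in fluorescence and the positive control shows preserved RNA. Use brightfield to separate cortex from medulla, and make your Il7r calls from the fluorescence images.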